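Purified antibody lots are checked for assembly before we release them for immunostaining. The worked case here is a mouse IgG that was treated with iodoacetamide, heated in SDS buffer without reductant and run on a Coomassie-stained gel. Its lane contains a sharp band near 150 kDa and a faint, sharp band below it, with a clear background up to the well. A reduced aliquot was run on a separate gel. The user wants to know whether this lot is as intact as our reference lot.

A hasty report would call the lot fully assembled and overlook the faint lower band, so measure the whole lane. The sample preparation itself can stay as it is.

Reductant-free preparation becomes misleading when protein smears instead of reaching its proper band. This can happen with the p75 receptor C-terminal fragment, probably through aggregation, and 1% β-mercaptoethanol can clear that smear while sparing its transmembrane dimer. Here the bands are sharp and the lane is clear up to the well, so the ordinary nonreducing analysis applies.

1. Keep reductant out of the assembly samples. There is no smear to remove, and even 1% β-mercaptoethanol can break the accessible disulfides between antibody chains, creating the fragments you are checking for.
2. Prepare the reference lot with the same iodoacetamide treatment and heating as the new lot. Blocking free thiols limits disulfide exchange, and matched handling makes the comparison fair.
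3. Run equal amounts of both lots side by side with a size marker. Keep any reduced samples several lanes away or on their own gel, because reductant diffuses into neighboring lanes.
4. Stain and image within the linear range. A saturated main band would make minor species look more abundant than they are.
5. Subtract background, then divide the intact IgG signal by the summed signal of all bands in that lane. This counts the faint species and allows for small loading differences.
6. Inspect the reduced aliquot for heavy chain near 50 kDa and light chain near 25 kDa. Additional bands may indicate clipping or a contaminant.
7. Compare the intact fraction with that of the reference, and release the lot if it meets the established acceptance limit. Record that the buffer contained no reductant, so the next lot can be tested in the same way.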